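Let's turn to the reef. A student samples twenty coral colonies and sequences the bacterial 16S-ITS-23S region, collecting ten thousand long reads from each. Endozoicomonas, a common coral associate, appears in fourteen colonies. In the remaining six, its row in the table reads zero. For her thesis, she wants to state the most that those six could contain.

Many of you will reach for the rule of three and say 0.03%. But that assumes this organism's DNA becomes reads as readily as everything else. Write instead 3/(N × r), where N counts reads and r is relative recovery. Now let r slide towards zero, and watch the ceiling disappear. With these long amplicons, a genus can be a tenth of the community and leave no trace, even though it shows up in the colony next door.

So she needs a second look at the same DNA through different primers. She could use short-read 16S, with known positives and extraction blanks beside it. If the genus rises clearly above the blanks, her zero was false. If it doesn't, that assay's validated detection limit, as a share of 16S copies, becomes her ceiling. With no second look, she reports non-detection and no number.

Will her kit behave this way? The evidence is slim, and labs disagree. She should check by running a known mixture of coral isolates from start to finish.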